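Nine copies of the Myc tag reportedly turn a yeast mutation that relieves cell-division defects into one that worsens them. The mechanism is unknown, and testing the tag on the normal protein might not expose it.

A self-associating tag likewise lets inactive Parkin enzyme gather on damaged mitochondria, where it otherwise scarcely accumulates, probably by strengthening its hold. The common pattern is that an addition made for convenience alters the molecule's conduct.

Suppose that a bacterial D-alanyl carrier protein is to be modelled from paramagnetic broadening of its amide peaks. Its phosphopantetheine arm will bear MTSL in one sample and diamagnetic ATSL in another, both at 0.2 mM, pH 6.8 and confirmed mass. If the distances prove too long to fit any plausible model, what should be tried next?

Two different additions are being assumed equivalent, although either could create contacts. ATSL corresponds to the tags, and the arm's motion to the altered conduct. In one acyl carrier protein, ATSL produces two restricted, long-lived states, probably surface-bound, with one mass but doubled peaks at the most informative sites. Measuring one component lengthens the apparent distance. Extra peaks relative to the holo spectrum would support that suspicion here.

Since this experiment needs its label, the remedy is a closer match: reduce the MTSL sample itself. Complete the paramagnetic measurements, then incubate with fivefold excess ascorbic acid for two hours at 25 °C. Verify the pH and that restored peaks are single and no longer growing, then remeasure and refit.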